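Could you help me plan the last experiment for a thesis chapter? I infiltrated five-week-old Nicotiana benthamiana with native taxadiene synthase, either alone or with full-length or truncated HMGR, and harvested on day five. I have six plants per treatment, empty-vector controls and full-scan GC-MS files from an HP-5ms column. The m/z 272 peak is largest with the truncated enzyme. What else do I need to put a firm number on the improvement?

Your design has no leaves expressing HMGR without the synthase. That matters because HMGR, particularly the truncated form, makes this plant accumulate a compound of its own that shares 272, 257, 122 and 107 with taxadiene. It elutes only about 0.1 minute earlier, so it could produce your ranking with no extra taxadiene. Your plastid-targeted synthase also draws little on the cytosolic pathway that HMGR feeds.

1. Reopen your files and plot 218, 203, 175 and 147 against 272. If they crest slightly ahead of taxadiene, suspect the host compound.
2. Repeat the infiltration, adding each HMGR alone. Compare those spectra and a taxadiene reference with the front of your peak.
3. Pool synthase-only and HMGR-only extracts, and adjust the temperature ramp or column until you get two peaks.
4. Quantify only the peak that matches taxadiene's whole spectrum and requires the synthase.

If they stay merged, write that the effect is undetermined, since background subtraction assumes equal host compound in both treatments. For a real improvement, try DXS with geranylgeranyl diphosphate synthase.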